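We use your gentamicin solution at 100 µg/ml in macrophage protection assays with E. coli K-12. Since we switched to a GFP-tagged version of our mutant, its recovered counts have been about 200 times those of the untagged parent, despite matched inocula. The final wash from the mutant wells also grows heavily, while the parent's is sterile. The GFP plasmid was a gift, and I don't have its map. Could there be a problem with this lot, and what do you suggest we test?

The likeliest explanation is that the GFP plasmid carries a gentamicin resistance gene, such as aacC1, which is common in broad-host-range vectors. The parent's sterile wash shows that the solution is working, assuming both strains received the same lot. Heavy growth in the mutant's wash means extracellular bacteria are surviving, so the 200-fold difference can't yet be read as intracellular survival.

The quickest test is to streak the parent, untagged mutant and tagged mutant on LB with and without 15 to 20 µg/ml gentamicin overnight. Growth of only the tagged strain on gentamicin points to the plasmid, and transforming it into the parent would confirm that. Ask the donor for the map or send a miniprep for whole-plasmid sequencing, which is inexpensive and needs no primers. If the untagged mutant also grows, its mutation may reduce drug uptake, as respiratory defects do. Check that the resistant colonies are uniformly fluorescent too, to exclude a contaminant.

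If all three are sensitive, expose them to 100 µg/ml in your assay medium without macrophages, using your usual inoculum and time, then wash and plate. You should see roughly 99.9% killing or better. Look for clumping or slow growth in the tagged strain, since heavy GFP expression can stress cells and either can reduce killing. Well-dispersed cultures and a lower-expression construct should help. Should the parent survive as well, compare another lot and send us the lot number, storage details and counts.

If the plasmid is responsible, raising the concentration is unlikely to help and increases gentamicin entry into macrophages. Move GFP to a vector with ampicillin or chloramphenicol selection, and put the same construct in both strains so that they carry the same burden. If you must keep this plasmid, amikacin may work, once you have confirmed that it kills both strains. Meanwhile, you can continue with the untagged pair, plating the final wash in every run.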